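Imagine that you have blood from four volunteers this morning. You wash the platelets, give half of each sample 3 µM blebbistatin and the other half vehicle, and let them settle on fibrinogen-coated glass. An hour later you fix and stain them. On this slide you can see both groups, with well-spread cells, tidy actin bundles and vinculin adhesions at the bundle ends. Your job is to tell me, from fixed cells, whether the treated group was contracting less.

You will be tempted to measure how long those adhesions are, and you will find next to nothing. It seems that a little myosin activity is enough to build all this architecture, even with force down by half or so. Ask instead how densely it is filled.

That takes three super-resolution measurements. First, image vinculin by STORM and group the localisations within adhesions using DBSCAN. Take each cluster's area, and divide its localisations by that area. With weaker myosin, the clusters grow and their density falls. Second, image phalloidin by STED, draw a line across a bundle, subtract background, integrate the intensity and divide by the width. That number goes down. Third, segment myosin IIA clusters in STED at a fixed threshold and take the cell's median intensity. That goes down too.

Because these numbers depend on labelling, you must stain and image each volunteer's pair together, and compare within volunteers. I should add that the evidence is still slim and packing only stands in for force, so run a pilot and check it against microposts.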